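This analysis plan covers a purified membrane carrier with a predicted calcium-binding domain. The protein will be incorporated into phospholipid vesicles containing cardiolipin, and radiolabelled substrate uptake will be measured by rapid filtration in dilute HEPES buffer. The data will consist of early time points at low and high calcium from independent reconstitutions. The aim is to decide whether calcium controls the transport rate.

Uptake counts arise only when a working carrier sits in a vesicle that retains substrate. At low salt, anionic headgroups rely on divalent counter-ions, so chelation can eliminate the signal and calcium can recover it without regulating anything.

The primary comparison will therefore hold free Mg²⁺ at about 1.5 mM in both arms. Vesicles will be formed with 5 mM EGTA and about 3 mM MgCl₂, and magnesium will remain in column and wash buffers. Both arms will contain 5 mM EGTA at pH 7.4. One will also receive about 6 mM CaCl₂, giving 1 mM free, followed by pH correction. Magnesium totals will be calculated separately because calcium displaces it from EGTA.

Initial rates per mole of incorporated protein will be compared for the wild type, the isolated transport domain and a folded calcium-site alanine mutant. We will report regulation only if the wild type alone responds. If the isolated domain is inactive without calcium, we will raise magnesium until its uptake plateaus. Vesicle destabilisation is inferred from work on one carrier, so any claim about that mechanism will require a leakage assay.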